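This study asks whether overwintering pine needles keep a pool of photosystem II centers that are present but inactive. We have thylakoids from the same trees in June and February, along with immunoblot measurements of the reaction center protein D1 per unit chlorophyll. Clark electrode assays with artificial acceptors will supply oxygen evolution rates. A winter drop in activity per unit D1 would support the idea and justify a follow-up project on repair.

The conclusion depends chiefly on how the oxygen rates are obtained. In aerated buffer, pine thylakoids consume oxygen during illumination even with acceptors present, and cold-acclimated material consumes more. June traces may bend over early and February traces may descend. Dividing such rates by D1 could suggest an inactive pool where none exists, and dark correction offers no protection.

Every preparation will therefore be deoxygenated twice. Buffer with 250 µM phenyl-p-benzoquinone and 500 µM ferricyanide will first be taken to zero with nitrogen. Thylakoids containing 50 µg of chlorophyll will be added in darkness, with gas flowing until the reading is back at zero. The chamber will be sealed free of bubbles and immediately lit for one minute.

We will take the drift-corrected slope early, before released oxygen sustains much uptake, normalize it to chlorophyll, and divide by D1 per chlorophyll. These net values will be compared within each tree.

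Because the procedure has been validated only narrowly, duplicate aliquots will be run in air to check for interference. Only a deficit that persists after purging will count toward the hypothesis.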